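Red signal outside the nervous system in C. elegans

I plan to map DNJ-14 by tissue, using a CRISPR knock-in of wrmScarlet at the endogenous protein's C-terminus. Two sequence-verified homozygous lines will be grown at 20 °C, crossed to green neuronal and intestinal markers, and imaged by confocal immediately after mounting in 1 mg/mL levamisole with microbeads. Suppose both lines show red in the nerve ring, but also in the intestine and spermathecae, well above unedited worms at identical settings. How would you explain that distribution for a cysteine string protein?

Let's start with what fluorescent tagging was developed on: thin, fairly dark cells and proteins with an end to spare. It relies on low background and on the tag staying with a normally targeted protein. Do we have those properties here?

Worms are transparent, but their gut granules fluoresce. To explain our signal, that background would have to rival the knock-in, yet unedited worms are much dimmer at identical settings. Green marker bleed-through should be slight with sequential acquisition, and neither marker should label spermathecae.

Could the tag mislead us? Cysteine string proteins attach to membranes through internal palmitoylated cysteines, so a C-terminal fusion leaves the anchor intact. Cleaved or lysosomal wrmScarlet could distort the subcellular pattern and relative brightness, but it would generally remain in the cells that made it. It is unlikely to create two falsely positive tissues.

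So we read this as real DNJ-14 expression in neurons, intestine and spermathecae. Cysteine string protein is best known at synapses, but it is an Hsc70 co-chaperone also found in non-neuronal secretory cells. A broader role in membrane trafficking and protein quality control would suit both the secretory gut and the repeatedly stretched spermatheca, although establishing function there would take tissue-specific depletion.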